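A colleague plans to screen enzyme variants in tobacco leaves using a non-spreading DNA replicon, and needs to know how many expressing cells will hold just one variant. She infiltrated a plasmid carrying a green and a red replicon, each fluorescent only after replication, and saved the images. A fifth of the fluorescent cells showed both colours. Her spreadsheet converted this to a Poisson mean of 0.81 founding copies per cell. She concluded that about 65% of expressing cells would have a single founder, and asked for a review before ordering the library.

Hold the order, because 65% is a best case. The conversion, λ = 4 artanh(f), assumes that each colour supplies half the founders. Sharing a plasmid equalises delivery, but one replicon may still start far less often. Many cells with several founders then show one colour, and the estimate can fall to about half the truth. The double-positive fraction f alone gives only a lower bound on λ.

Return to the images and count green-only (G), red-only (R) and double-positive (B) cells for each leaf. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). Their sum is λ, and the green share is λg/λ. Bootstrap whole leaves for an interval, remembering that the rarer single-colour class limits precision.

Only then calculate the single-founder fraction among expressing cells, λ/(exp(λ) − 1), which assumes independent Poisson founders. If λ were really 1.6, that fraction would be about 40%, and most expressing cells in a diverse library would contain a mixture of variants.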